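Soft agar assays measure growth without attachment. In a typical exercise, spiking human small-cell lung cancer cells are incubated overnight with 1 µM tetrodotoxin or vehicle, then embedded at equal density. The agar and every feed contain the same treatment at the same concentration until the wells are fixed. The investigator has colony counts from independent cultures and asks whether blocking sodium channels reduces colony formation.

Blocker experiments can mislead when excitable cells are silenced and then released before growth is measured, because rebound activity may stimulate them. Here the drug is present from the overnight incubation through fixation, so there is no release and the usual comparison is valid. Divide colonies by cells seeded, average the replicate wells, and calculate the ratio of treated to vehicle for each independent culture. Report the geometric mean ratio with its confidence interval. An interval wholly below one shows that sustained treatment reduces colony formation.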